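When does a reading include more than its label admits? A caliper measurement of a small mouse cheek tumour takes in the surrounding muscle. Animals with very different tumours can consequently appear well matched, and imaging is needed to reveal the imbalance.

In a gel assay of protein binding to DNA, the DNA that fails to run freely may be either bound in soluble complexes or caught in precipitate. Treating it all as bound makes a compound that prevents precipitation seem to weaken binding. Each total conceals two components.

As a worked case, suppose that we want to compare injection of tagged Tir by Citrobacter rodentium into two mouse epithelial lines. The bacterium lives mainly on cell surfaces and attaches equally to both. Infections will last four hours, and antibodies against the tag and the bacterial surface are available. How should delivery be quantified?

Blotting protease-treated cells would give one number for all sheltered material, and such a number overstates any single contributor. Injected Tir is our tumour or soluble complex, while Tir from internalized bacteria is our muscle or precipitate. The more invaded line could appear more receptive to injection. Unlike muscle, however, internal bacteria may actively secrete, so they cannot be dismissed as inert carryover.

Equal attachment does not validate the band. For Pseudomonas ExoS, it can follow severalfold differences in uptake, which justifies checking Citrobacter. Pair the blot with identically infected slides, instead of relying on pooled colony counts. Apply the surface antibody, fix, permeabilize and restain in a second colour. Count doubly stained external bacteria and singly stained internal ones in roughly 150 cells per condition. Compare their between-line ratios with the Tir ratio, and read the difference as injection only if uptake is similar or negligible.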